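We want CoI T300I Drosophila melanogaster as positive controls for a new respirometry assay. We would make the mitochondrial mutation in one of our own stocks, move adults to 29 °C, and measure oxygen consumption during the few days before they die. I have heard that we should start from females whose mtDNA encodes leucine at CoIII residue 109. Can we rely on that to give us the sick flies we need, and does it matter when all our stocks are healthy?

A measurement on an mtDNA mutant reflects the whole mitochondrial genome it inherited from its mother. Your flies will therefore carry T300I together with the donor's CoIII residue 109.

That gives four combinations. Without T300I, leucine and proline flies are both healthy, so donor health cannot distinguish them. T300I with leucine kills adults within five days at 29 °C. T300I with proline gives normal lifespan and ATP. Most stocks carry proline, so an unchecked donor will probably yield a healthy "positive control", and you could wrongly blame the assay.

It follows that you must choose the residue through the mother. You can rely on that choice for temperature lethality in this allele, although the size of the oxygen signal is something your assay must measure.

Sequence CoIII in your own cultures, make T300I in a leucine line, and transmit it through females. Confirm both sites and a single mtDNA type. Rear at 18–22 °C, then test survival at 29 °C beside controls with the same nuclear background. Use the lines that die within five days as your positive controls.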